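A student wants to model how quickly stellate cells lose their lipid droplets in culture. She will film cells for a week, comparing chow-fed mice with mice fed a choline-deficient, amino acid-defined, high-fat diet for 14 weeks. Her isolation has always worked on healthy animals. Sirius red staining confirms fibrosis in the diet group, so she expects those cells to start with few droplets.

The 14 weeks of feeding affect both what enters her dishes and how the cells begin.

**1. Why might the cultures fail before filming ends?**

These livers can harbor bacteria, probably of intestinal origin, which aseptic handling cannot exclude. Success with healthy animals therefore offers little reassurance.

**2. What should she change?**

Every buffer from digestion through sorting needs penicillin at 200 U/mL, streptomycin at 200 µg/mL and gentamicin at 70 µg/mL, and the medium should contain antibiotics too. She should first monitor one diet preparation, one chow preparation and a buffer-only well daily. Both groups need the same treatment, since its influence over a week is untested.

**3. Can her model assume that fibrotic cells start depleted of droplets?**

No. Roughly a third of the gradient cells may be enlarged, droplet-rich and green under 488 nm excitation. They damage easily, so she should sort them gently and fit their droplet loss separately. They appear to be stellate cells, but she needs desmin, CD45 and F4/80 co-staining to distinguish them from macrophages.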